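To detect stress in a cell's protein-folding machinery, we measure splicing of a message called Xbp1. But seed MC3T3-E1 bone precursors in the morning, and by afternoon they are splicing it without any drug, possibly because spreading tugs on their membranes. You need to seed the day before.

Now think of recording a cultured neuron's natural firing. The arriving electrode mechanically starts a calcium wave, and nearby cells that join it become more excitable for several minutes. Again you must wait. Both experimenters risk describing a state that they themselves created.

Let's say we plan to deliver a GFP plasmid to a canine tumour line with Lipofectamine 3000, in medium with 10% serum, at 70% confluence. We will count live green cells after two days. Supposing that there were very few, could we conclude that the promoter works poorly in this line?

Notice that we too disturb the cells before asking what they can do. Our electrode is the lipid complex. In sensitive human cancer lines, lipofection causes caspase-dependent apoptosis, depleting the very cells we hope to count. If that happens here, we could condemn a perfectly good promoter. With another species and reagent, it is only a suspicion. And waiting won't help us, because death doesn't wear off.

So test it by blocking caspases, which in those human lines can raise survival and the expressing fraction together. Give triplicate wells 100 µM Q-VD-OPh or matched DMSO 20 minutes before the complexes, and leave it there for 48 hours. Collect floating and attached cells, and measure viability and fluorescence. If apoptosis is limiting you, live green cells should increase while cleavage of PARP, a caspase target, falls. Run that comparison before judging the promoter.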